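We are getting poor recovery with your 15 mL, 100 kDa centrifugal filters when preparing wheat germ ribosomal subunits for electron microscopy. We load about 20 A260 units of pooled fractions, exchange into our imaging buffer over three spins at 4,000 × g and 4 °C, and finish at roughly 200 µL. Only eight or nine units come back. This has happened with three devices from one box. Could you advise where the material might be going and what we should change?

The missing subunits are most likely on the membrane, either adsorbed or in a concentrated film at the bottom. Aggregation is next most likely, especially as three exchanges wash out the gradient sucrose, which can help keep free subunits intact and dispersed. Intact subunits are far too large to pass a 100 kDa membrane, so a leak is less likely, although three devices from one box could share a fault.

To distinguish these, save each flow-through and measure its total A260 units against a matching blank. Measure the load the same way, since oxidised DTT, nucleotides or Triton can inflate the starting figure and then wash out.

1. If little appears in the flow-through and the retentate is clear, suspect the membrane. Rinse it twice with 100 to 200 µL of imaging buffer, soaking for ten minutes on ice and pipetting gently over both faces. Measure the rinses before pooling. Next time, pre-rinse the device, spin at 1,500 to 2,000 × g, mix every five minutes and stay above 500 µL between exchanges. Your load is only about 1 to 1.5 mg, so refilling a smaller device should also reduce losses.

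2. If the retentate is cloudy, or loses A260 after five minutes in a microcentrifuge, suspect aggregation. Avoid overconcentrating and check the buffer. A reasonable start is 20 mM HEPES pH 7.5, 100 mM potassium acetate, 2.5 to 5 mM magnesium acetate and 1 mM DTT, since high magnesium or spermidine at low salt promotes clumping. Also try replacing the three exchanges with one sixfold dilution, ending at 12% sucrose and about 100 mM potassium. Concentrate to about 2 µM, then dilute tenfold into imaging buffer just before making grids, leaving 1.2% sucrose. These are starting values for human 60S and may not carry over to wheat germ, so check recovery, clumping and contrast on a portion first.

3. If the flow-through contains the missing units, precipitate some and run an RNA gel. Intact rRNA indicates a leak, so please stop using that box and send us the lot number and your readings. Fragments indicate RNase damage, calling for fresh buffers and an inhibitor.

If recovery stays below roughly 70%, pellet the subunits instead, for example overnight at about 100,000 × g and 4 °C after diluting the sucrose at least twofold, although this can cost some activity. Resuspend gently in 50 to 100 µL of buffer with 12% sucrose and dilute as above, rather than desalting.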